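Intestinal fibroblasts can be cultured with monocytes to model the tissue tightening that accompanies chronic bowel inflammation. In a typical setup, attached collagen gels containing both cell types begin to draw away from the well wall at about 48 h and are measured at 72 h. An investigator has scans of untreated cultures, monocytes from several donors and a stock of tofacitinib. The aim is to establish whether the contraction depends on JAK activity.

A quick test with inhibitor added only at casting could wrongly declare JAKs dispensable. Tofacitinib given then can leave contraction intact, although the same concentration first given a day later can prevent most of it. The TGF-β receptor inhibitor SB-505124 tends to show the reverse pattern. Addition time must therefore be tested for each pathway, and the design must include gels that spend their first day without drug.

1. Cast drug-free 250 µL gels in 48-well plates, each containing about 200,000 fibroblasts and one million monocytes. Allow 1 h at 37°C for setting, add 750 µL medium and leave the gels attached. Call this 0 h.
2. Allocate triplicates from every donor to vehicle, early and delayed groups. Add fibroblast-only gels, which should stay uncontracted, and co-cultures given 5 µM SB-505124 at 0 h as an inhibition control.
3. At 0 h, give the early group 10 µL of 100 µM tofacitinib, making about 1 µM across gel and medium. Give the other two groups matched vehicle.
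4. At 24 h, check that vehicle gels have not started contracting. Dose the delayed group and give the others vehicle. Keep the existing medium, since it holds the factors the cells have secreted.
5. Scan daily. At 72 h, calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area. Compare paired donor means, treating delayed drug against vehicle as the primary test.
6. Accept a negative result only after showing that phospho-STAT3 was suppressed in parallel gels.

Why early tofacitinib fails is unknown. Drug loss, adaptation and opposing early effects on monocytes are all possible. A group dosed at both times helps: inhibition there suggests fading drug activity, whereas continued contraction suggests an effect of early exposure. The 24 h choice rests on limited evidence and should be checked against other times within the lag.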